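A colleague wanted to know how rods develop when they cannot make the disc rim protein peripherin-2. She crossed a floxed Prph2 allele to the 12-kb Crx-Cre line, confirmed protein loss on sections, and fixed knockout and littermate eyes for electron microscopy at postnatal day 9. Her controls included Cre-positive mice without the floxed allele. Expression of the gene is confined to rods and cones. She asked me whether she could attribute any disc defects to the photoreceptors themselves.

I told her that she could. Her driver becomes misleading when the target is also needed in the retinal pigment epithelium or brain, where it recombines as well. Deleting an essential housekeeping gene with it can bring retinal whorls and systemic illness, and such a project calls for the 219-kb BAC-Crx-Cre. Peripherin-2, however, is a photoreceptor protein, so those other tissues lose a gene they do not use. Changing drivers would cost months for no benefit. She should section the eyes she has and compare the genotypes as planned.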